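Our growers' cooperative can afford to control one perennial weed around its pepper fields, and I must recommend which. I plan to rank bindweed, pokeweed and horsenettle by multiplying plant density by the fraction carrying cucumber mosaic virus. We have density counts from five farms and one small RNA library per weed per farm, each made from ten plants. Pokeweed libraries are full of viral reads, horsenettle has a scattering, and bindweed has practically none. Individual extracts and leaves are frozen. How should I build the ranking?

A ranking made from these reads would put pokeweed first and bindweed last even if bindweed held the most infected plants. Small RNA yield reflects both virus abundance and how actively the host silences it. Similarly infected pools can differ by orders of magnitude, even within a species, and a mostly infected pool may give no contigs. Dividing the pokeweed signal by ten therefore says nothing about what one infected bindweed would yield.

Measure the infected fractions this way.

1. Reserve the frozen extracts for testing plant by plant.
2. Decide whether other viruses belong in the ranking by searching all contigs against a database containing recent regional discoveries and consulting local surveys.
3. Map all fifteen libraries against each candidate. Record contigs, coverage and mapped reads per million total reads. Any two of a contig, coverage above 60% and more than 200 reads per million make a useful flag, but falling short proves nothing about absence.
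4. Most importantly, test all fifteen pools for each candidate by RT-PCR, bindweed included. Confirm that the primers match your assembled variants.
5. Run positive and negative controls, sequence amplicons to exclude host products, and go back to the leaves for fresh extracts when a positive surprises you.
6. Wherever a pool amplifies, assay its ten members separately. Calculate positives divided by plants tested, with a binomial interval, for each weed and farm.
7. Multiply each fraction and its interval limits by density, remembering that density has its own error. If the leading weeds cannot be separated, sample more plants before choosing.

There is too little evidence to supply a correction factor for these weeds, so use your RT-PCR results to see where sequencing failed. Without those tests, leave the fractions undetermined and postpone the ranking. The final score estimates infected plants per unit area, while risk to peppers also depends on aphid transmission.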